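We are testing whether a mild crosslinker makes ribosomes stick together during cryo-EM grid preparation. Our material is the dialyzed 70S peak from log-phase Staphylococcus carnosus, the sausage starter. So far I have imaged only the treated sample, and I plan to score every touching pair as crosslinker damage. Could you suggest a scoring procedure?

First image an untreated aliquot of the same dialyzed batch, because it may already hold many natural 100S dimers. Your organism makes long-form hibernation promoting factor (HPF), whose spare binding domain probably lets monomers pair after leaving the gradient. Your scoring would blame those on the reagent. In each aliquot, count dimers with a reproducible 30S–30S contact (D) and monomers (M), compare 2D/(2D+M), and record irregular clumps separately. How much pairing occurs in your species is uncertain. For a baseline free of these dimers, use an HPF deletion strain.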